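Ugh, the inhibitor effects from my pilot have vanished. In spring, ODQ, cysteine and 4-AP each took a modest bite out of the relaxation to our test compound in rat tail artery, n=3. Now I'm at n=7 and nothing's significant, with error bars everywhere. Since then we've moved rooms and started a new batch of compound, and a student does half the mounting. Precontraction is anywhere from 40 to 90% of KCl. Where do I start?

Start with precontraction. A range of 40 to 90% can easily bury modest inhibition, because strongly contracted arteries relax less. Plot your existing control relaxations against tone, marking operator, batch and room, then work through these:

1. Match the tone. Titrate phenylephrine to 60 to 70% of KCl after adding inhibitors, since ODQ and 4-AP can both increase contraction. Give every animal its own vehicle control.
2. Compare mounting. Split one artery between you and the student, use identical resting tension, and compare KCl and acetylcholine responses. If they differ, practise together and agree acceptance criteria.
3. Run old and new compound on adjacent rings, using fresh stocks. If potency differs, or none of the old remains, check purity by HPLC or NMR.
4. Check the rig after the move. Recalibrate the transducers and confirm 37°C and pH 7.4 in the baths themselves, which takes an hour.

Next, use positive controls. ODQ (10 µM) should strongly inhibit DEA/NO, and fresh cysteine (3 mM) should inhibit Angeli's salt. If either fails, replace those reagents before using more animals. If only cysteine fails, first check that your Krebs contains EDTA (about 26 µM), since trace metals may mask its effect.

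The pilot may also have overestimated the effects, as often happens at n=3. Run a fresh series sized for the smallest shift you care about, analysing within-animal differences. If the controls work and the confidence intervals are tight around zero, believe the new result.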